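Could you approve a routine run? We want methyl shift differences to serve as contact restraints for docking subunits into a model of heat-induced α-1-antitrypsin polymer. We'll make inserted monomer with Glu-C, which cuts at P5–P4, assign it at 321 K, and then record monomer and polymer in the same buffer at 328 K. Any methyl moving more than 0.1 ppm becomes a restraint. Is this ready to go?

Your restraints assume that contact with a neighbour is all that separates the two samples, yet one has also been through an enzymatic step. Where preparing the free component changes its local structure, that change gets read as a footprint of assembly. Fitting software will then obligingly satisfy it.

Your digest leaves the strand in sheet A four residues short of the polymer's. Expect two clusters of methyls near the sheet's base to move by up to about 0.3 ppm, well over your threshold. The docking would pull subunits together at sites for which you have no evidence of contact.

Keep the Glu-C material for assignment, but add a reference cut at P1–P1′ with chymotrypsin before you run. Try bovine enzyme and antitrypsin at 1:1.5 by moles, overnight at 37 °C, followed by inhibitors and anion exchange. Much will end up as covalent complex, but you can recover enough for a two-dimensional spectrum. Transfer assignments starting with peaks within 0.05 ppm in ¹H, and draw restraints only from differences against this reference, even if hardly any remain.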